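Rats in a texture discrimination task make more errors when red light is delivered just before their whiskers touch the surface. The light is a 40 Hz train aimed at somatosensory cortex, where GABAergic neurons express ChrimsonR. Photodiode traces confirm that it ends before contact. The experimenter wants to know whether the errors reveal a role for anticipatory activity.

Cortex may still be inhibited at contact, since fast trains can suppress firing far beyond channel and synaptic decay times. The photodiode cannot show this. Record units in awake rats at 5, 10, 20 and 40 Hz, following recovery for several seconds. Rerun the task at the lowest rate that gives near silence and prompt recovery. About 10 Hz (2 ms, 2 mW) may be enough, but that value comes from sparse evidence in mouse motor cortex, so verify it in every region you target.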